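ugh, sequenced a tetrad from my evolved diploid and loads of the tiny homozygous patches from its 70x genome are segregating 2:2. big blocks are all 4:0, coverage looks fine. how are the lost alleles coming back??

They almost certainly were never lost: 2:2 means the diploid was heterozygous there, so those tiny patches were miscalled. Neighbouring SNPs share reads, so two or three can be wrong together even at 70x. Your 4:0 blocks are real.

Only count tracts with at least ten consecutive SNPs, reporting shorter ones separately if they go 4:0. Ten is just a starting point, so group your patches by SNP count and pick the lowest cutoff at and above which the spores contradict none.

To find the cause, open a few patches in the diploid's alignment in IGV.

- If the second allele is scarce or absent, suspect mapping bias, where reads from the divergent haplotype align poorly. In a haploid spore, the few that align can still win the call. Remap to each parent separately and keep only calls that agree.
- If both alleles are well represented, the caller or filters dropped one. Call from allele counts instead, requiring a minor allele fraction below about 5%.

If it's still unclear, Sanger a few from the diploid DNA you sequenced.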